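Freezing an enzyme extract is meant to preserve it for later assay. With catechol 1,2-dioxygenase, which opens an aromatic ring, it can instead destroy activity by an unknown mechanism, so that a working gene appears useless.

Heat inactivation is meant to ready serum for cell culture. It also reduces binding of the signalling protein Wnt3a to a serum carrier, probably by harming the carrier. Both routines keep the material and lose one function.

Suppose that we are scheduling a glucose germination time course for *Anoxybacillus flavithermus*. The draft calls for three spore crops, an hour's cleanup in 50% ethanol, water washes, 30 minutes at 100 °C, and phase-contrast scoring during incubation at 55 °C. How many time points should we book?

The schedule assumes that a response survives routine heating, although fragile functions can disappear from outwardly normal material. Here germination corresponds to enzyme activity or carrier binding, and losing it would flatten the whole curve.

In related *Geobacillus* and *Parageobacillus*, ethanol or heat activates spores, but ethanol then heat cuts sugar-triggered germination to 5% or less. Unlike the extract and serum, they need one treatment. For *Anoxybacillus* this is only a suspicion, so test before booking.

1. Divide each crop into untreated, ethanol-only, heat-only and ethanol-then-heat portions, washing four times after ethanol.
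2. Incubate at 55 °C with and without 100 mM glucose.
3. Score 100–150 spores at zero and four hours.
4. Choose time points only once a treatment responds, preferring ethanol alone or heat alone.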